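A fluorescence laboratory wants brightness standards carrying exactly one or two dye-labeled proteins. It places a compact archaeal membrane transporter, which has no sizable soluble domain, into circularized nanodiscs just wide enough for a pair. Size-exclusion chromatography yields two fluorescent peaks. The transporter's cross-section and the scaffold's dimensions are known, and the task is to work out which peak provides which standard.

Let the belt enclose area A. With n proteins of footprint P, each leaflet retains A − nP for lipid. Two leaflets therefore hold N = 2(A − nP)/a lipids, where a is about 0.6 nm². Each added transporter removes 2P/a lipids, and becoming oval at fixed perimeter reduces A further. Size thus need not rise with occupancy: pairs can elute later, even alongside singles in smaller belts. If N falls steeply, tentatively assign pairs to the later peak. Geometry only suggests this order, so verify each pool by cryo-EM.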